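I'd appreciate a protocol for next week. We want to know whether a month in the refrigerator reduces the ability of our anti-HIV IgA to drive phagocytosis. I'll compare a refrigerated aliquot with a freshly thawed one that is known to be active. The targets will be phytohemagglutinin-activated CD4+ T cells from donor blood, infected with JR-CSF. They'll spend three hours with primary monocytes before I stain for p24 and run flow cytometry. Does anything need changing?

Your design can go ahead as it is. Active antibodies can look dead when primary monocytes are offered infected CEM-NKr cells, although that differs from lab to lab and is something for users of the line to test. Your targets are primary CD4+ T cells, which suit this readout, so you need no additional target comparison.

1. After 48 hours of activation, expose three million T cells to JR-CSF (240 ng p24) for two hours. Harvest them three to four days later, when 10–40% stain for p24.
2. Dilute both IgA aliquots across 0.05–1 µg/mL. Keep the low doses, because the response can level off around 0.5 µg/mL and a partial loss of activity could be hidden at the top.
3. Coat 30,000 targets per well for 30 minutes at 37°C. Set up your ordinary controls too, one with matched irrelevant IgA and one without antibody.
4. Stain the monocytes with 0.1 µM CellTracker Deep Red for 20 minutes at 37°C, and wash away the free dye. Use the same preparation for both aliquots.
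5. Put 90,000 monocytes into every well and leave them at 37°C for the full three hours. The specific signal needs roughly two hours to develop.
6. Wash, and stain surface CD3 to identify targets stuck to the outside of monocytes. Follow with 4% paraformaldehyde, permeabilization and p24 staining.
7. Draw the p24 gate using the antibody-free sample. At each dose, take the percentage of labeled monocytes in that gate and subtract the irrelevant-IgA value.

With an active IgA, expect something like 10–20% positive monocytes before subtraction, over a background below 5%. Plot the two corrected curves together. If they overlap within replicate variation, conclude that refrigeration preserved activity. If the refrigerated aliquot consistently needs more antibody for the same uptake, use freshly thawed material from now on.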